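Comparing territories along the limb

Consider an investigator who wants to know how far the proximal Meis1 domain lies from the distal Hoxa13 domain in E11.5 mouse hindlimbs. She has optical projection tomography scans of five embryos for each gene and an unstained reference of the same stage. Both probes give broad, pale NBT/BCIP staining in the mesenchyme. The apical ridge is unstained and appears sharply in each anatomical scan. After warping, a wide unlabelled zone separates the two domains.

This result can be read at face value. Registration becomes misleading when a thin epithelium that provides landmarks is so darkly stained that its autofluorescence disappears. Its signal is then mapped into the underlying tissue, where it seems to overlap other domains. In these hindlimbs the ridge carries no precipitate and is plainly recorded, so the landmarks are sound. The question also concerns large regions, well within the reach of the technique. Restaining with a fluorescent substrate is unnecessary.

The investigator therefore completes the ordinary analysis. She confirms that her landmarks lie on the ridge, at the junction with the flank and at proportional distances along the axes. She checks each thin-plate spline fit against the reference anatomy and makes sure that the same transformation was applied to the expression channel. Next she takes the median of the five specimens at each voxel, which limits the influence of an unusual embryo. She reports two separate territories and the approximate width of the zone between them, noting that median maps give conservative boundaries.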